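Anyone studying DNA repair would expect fresh histones to bring a rise in their characteristic acetyl tag. At a mended yeast chromosome, none need appear, probably because enzymes promptly strip it off. Inhibiting those enzymes reveals a brief peak.

Fly cells hide a change too. A drug that disrupts actin reduces both their intake and their discharge of fluorescent fluid, so with prolonged labelling they match controls. In each case, departures obscure arrivals.

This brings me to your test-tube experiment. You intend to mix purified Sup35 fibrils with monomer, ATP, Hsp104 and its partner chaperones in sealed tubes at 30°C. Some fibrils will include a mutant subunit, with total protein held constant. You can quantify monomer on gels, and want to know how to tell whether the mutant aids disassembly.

Your gel will report a balance, and balances can stay still while both sides are busy. Liberated monomer is your arriving tag or fluid, and fibril growth removes it. You could thus overlook real release.

In yeast with weak Sup35 prions, capture depletes monomer once translation stops, and enhanced disassembly may show only as the loss of that depletion. I suspect something similar in your tubes, but measure an all-wild-type time course first. Then compare final/initial monomer ratios in five or more replicates, asking whether the mutant exceeds wild type, not whether it exceeds 1. Also run both without Hsp104. If the advantage comes from disassembly, the mutant's monomer should then decline; if it stays level, suspect poor incorporation instead.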